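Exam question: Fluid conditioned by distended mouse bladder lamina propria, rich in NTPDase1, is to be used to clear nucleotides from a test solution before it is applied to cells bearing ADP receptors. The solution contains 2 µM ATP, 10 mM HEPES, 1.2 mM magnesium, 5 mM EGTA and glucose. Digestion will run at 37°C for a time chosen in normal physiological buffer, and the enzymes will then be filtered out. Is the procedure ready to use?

Model answer: The procedure transfers a multistep digestion, performed by a crude mixture, into different ionic conditions. Each step may depend on a different enzyme, so the steps need not change together. If an early one quickens and a later one fails, the mixture accumulates the intermediate that it was meant to destroy.

Here the intermediate is ADP, which stimulates the recipient cells. Their response to a supposedly cleared solution could be wrongly credited to something other than a nucleotide.

Although NTPDase1 works with either calcium or magnesium, this bladder mixture can hydrolyse ATP faster in EGTA and magnesium while failing to hydrolyse ADP. The reason is unsettled and laboratories disagree, so the procedure needs a pilot. Wash the enzymes identically into normal buffer and into the nucleotide-free test buffer. Run 2 µM etheno-ATP and etheno-ADP separately in each, following all products by fluorescence HPLC over the intended digestion time. If ADP persists in EGTA, digest with 1.8 mM calcium and no chelator, confirm that both nucleotides are gone, and add EGTA only afterwards.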